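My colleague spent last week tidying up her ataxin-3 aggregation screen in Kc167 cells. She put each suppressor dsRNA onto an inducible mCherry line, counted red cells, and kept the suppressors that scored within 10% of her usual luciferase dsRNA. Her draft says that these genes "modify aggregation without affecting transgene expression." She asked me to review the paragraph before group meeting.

Her data support only "indistinguishable from luciferase dsRNA, whose neutrality is untested." That reagent could itself dim mCherry through a chance match to a host gene, letting equally dimming hits pass. Evidence for this is sparse, so she should measure it. I recommended repeated, identically induced comparisons of luciferase dsRNA, an unrelated control and untreated cells, reading brightness per cell too. Close agreement would vindicate her baseline. If only luciferase falls, she should replace it and retest her hits. If both controls fall equally, she should keep a dose-matched baseline.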